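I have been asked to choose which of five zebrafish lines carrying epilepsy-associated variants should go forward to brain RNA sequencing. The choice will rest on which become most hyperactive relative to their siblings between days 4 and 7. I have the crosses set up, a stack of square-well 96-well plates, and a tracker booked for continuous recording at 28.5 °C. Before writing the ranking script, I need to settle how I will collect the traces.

Ordinarily I would refill open wells each morning, but that leaves daily salt swings and disturbs the larvae. If their activity weakens, my ranking could mislead us. I will fill to the rims, dry them, and keep every plate sealed under optical qPCR film throughout. Oxygen sounds like a problem, yet larvae this age tolerate sealing. Bubbles can corrupt tracking, so I will load extras and discard those wells before ranking. The reported behavioral benefit is unmeasured, so I will confirm that control siblings remain lively on day 7.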